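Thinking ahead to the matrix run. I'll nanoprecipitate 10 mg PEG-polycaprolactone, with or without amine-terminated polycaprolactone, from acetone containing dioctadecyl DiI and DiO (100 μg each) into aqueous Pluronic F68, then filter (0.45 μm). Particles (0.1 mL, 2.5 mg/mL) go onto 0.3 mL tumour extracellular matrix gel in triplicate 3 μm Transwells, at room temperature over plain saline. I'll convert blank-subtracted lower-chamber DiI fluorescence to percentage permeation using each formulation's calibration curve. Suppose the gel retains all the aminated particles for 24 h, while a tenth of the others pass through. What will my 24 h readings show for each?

Let's begin with what the fluorimeter sees, which is DiI in the lower chamber, whether or not it arrived in a particle. If no particles crossed, we could still get a signal from escaped dye or from material washing out of the gel.

For escaped dye to blur our comparison, several percent of the load would have to leave the particles, cross millimetres of gel and fluoresce in saline. DiI has two eighteen-carbon chains, is practically insoluble in water and strongly prefers polycaprolactone. It can transfer to membranes or lipoproteins, but we have no cells or serum, and the saline offers no hydrophobic sink. Pluronic F68 forms micelles poorly at room temperature, so it is a weak carrier. Matrix proteins might pick up a little dye, but much of that would stay in the gel, and free DiI in water aggregates and fluoresces weakly. We should expect only a trace by this route.

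Gel components, including any phenol red, could shift the background a little, which a blank from a gel-only Transwell covers. Could we instead miss real passage? We load roughly 2.5 µg of DiI per well at most, so a tenth gives about 0.25 µg in around a millilitre, which is easily measured. Energy transfer from DiO and self-quenching affect brightness, but they are also present in each formulation's standards, and diluting intact particles doesn't change their internal dye spacing. Those curves also account for differences in dye loading after filtration.

At 24 h, we should therefore read about 0% for the aminated particles, at or barely above the blank, and about 10% for the non-aminated ones. The readings should reflect real particle permeation. If we want confirmation, exciting DiO in the non-aminated sample's lower chamber should give about the same DiI-to-DiO emission ratio as the starting particles.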